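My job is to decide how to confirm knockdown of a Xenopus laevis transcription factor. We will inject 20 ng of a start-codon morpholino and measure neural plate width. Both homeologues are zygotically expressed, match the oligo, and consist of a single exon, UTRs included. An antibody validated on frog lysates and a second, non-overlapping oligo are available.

Antibody specificity would be the obvious worry, but ours is validated in this material. What gives me pause is that the oligo will meet newly made RNA, and a blocker bound that early can disrupt processing, probably by physical obstruction. Morpholinos can cause intron retention from across a junction, or skipping from within an internal exon. A blot cannot tell either from blocked translation, so such targets need RT-PCR.

For that to happen, though, there must be an intron to remove, and these genes have none, even in their UTRs. The ordinary confirmation will serve. I will blot neurulae given 20 ng beside control-injected siblings, normalise for loading, and see whether the second oligo reproduces the phenotype.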